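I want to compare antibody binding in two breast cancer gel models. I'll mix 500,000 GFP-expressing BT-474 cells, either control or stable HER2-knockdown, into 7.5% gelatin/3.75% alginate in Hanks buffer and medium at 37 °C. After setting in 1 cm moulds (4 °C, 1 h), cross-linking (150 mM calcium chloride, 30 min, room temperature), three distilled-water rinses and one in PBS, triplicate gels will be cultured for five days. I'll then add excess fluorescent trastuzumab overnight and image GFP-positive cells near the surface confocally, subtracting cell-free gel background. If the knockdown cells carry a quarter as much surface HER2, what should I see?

What we detect is antibody retained at GFP-positive cells, which at saturation tracks accessible HER2. Could preparation damage mimic that? Chilling, concentrated calcium and water rinses may kill some cells, and dead cells take up antibody nonspecifically. But ruptured cells lose soluble GFP, and we image five days later, so we are selecting survivors of a treatment both lines shared.

Could antibody supply flatten the difference? Roughly a million or two receptors on each of 500,000 cells would bind only a few tenths of a microgram, which an ordinary excess covers even after growth. Alginate slows IgG, but overnight should suffice near the surface.

Now suppose there were no HER2. We would see gel background, which we subtract, plus a little cellular autofluorescence and nonspecific uptake. Even if that remainder were 5% of the specific control signal, our ratio would only move from 0.25 to about 0.29, and BT-474 cells stain very brightly.

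So we should see mainly membrane staining in both gels, with knockdown cells clearly positive at roughly a quarter of the control intensity per cell, comparing similar depths at identical, unsaturated detector settings.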